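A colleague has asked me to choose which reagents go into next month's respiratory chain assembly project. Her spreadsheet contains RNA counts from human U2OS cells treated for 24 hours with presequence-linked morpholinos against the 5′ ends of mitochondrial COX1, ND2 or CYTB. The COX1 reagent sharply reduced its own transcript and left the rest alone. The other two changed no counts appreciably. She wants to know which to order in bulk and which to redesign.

Most people would rank these by RNA knockdown, or else discard the COX1 reagent because morpholinos should not destroy RNA. Either choice could waste a working oligo. Blocking COX1 translation this way can itself bring the message down fast and far in cultured human cells, while other transcripts may stay level when silenced.

I will therefore base the order on labeling of new mitochondrial proteins under emetine, starting about three hours after delivery. Whatever selectively suppresses its own product gets ordered. Anything else gets titrated before redesign.

For COX1, I will also confirm the loss against nuclear and untargeted mitochondrial references, check mitochondrial DNA, and add an oligo binding near nucleotide 200, which should affect neither synthesis nor abundance. This must happen in cells, because isolated mitochondria do not lose the message.

I will not make the purchase depend on thiamphenicol reproducing the drop. Impaired translation is only the proposed cause, and labs report decreases, increases and no change with ribosome inhibitors, without a known explanation. Our U2OS cells need their own check for all three targets.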